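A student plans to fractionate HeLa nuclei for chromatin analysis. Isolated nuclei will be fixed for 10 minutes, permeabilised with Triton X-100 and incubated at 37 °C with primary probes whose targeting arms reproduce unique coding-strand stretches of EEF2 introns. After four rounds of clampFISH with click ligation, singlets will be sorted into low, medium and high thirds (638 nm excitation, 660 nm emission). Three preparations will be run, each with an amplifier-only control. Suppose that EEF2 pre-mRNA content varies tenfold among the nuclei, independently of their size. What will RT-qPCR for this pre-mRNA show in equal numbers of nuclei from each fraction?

Let's draw the strands first. The coding strand has the same sequence as the pre-mRNA, with T in place of U. If our targeting arms reproduce that strand, they are sense probes and cannot pair with EEF2 introns in the RNA. We needed the reverse complement.

Now let's count what they could bind. A nucleus might hold roughly tens of EEF2 precursors, but none offers a complementary site. The template DNA strand is complementary, but there are only a few copies, and these remain essentially double-stranded at 37 °C without denaturation. Brief openings during transcription would offer very little target. Any antisense RNA should be scarce and need not follow the pre-mRNA level.

What about nonspecific binding and uneven amplification? With working probes, these would have to rival a tenfold range of true signal to spoil the sort. Here the true signal is essentially zero, so they and autofluorescence supply all the variation. Four rounds give at most roughly sixteenfold amplification at a doubling per round, and they amplify stuck probe just as readily. The sorter will still cut that distribution into thirds, mostly by size, permeability and stickiness. Since pre-mRNA content is independent of size, choosing larger nuclei won't enrich it. The amplifier-only control may even look a little dimmer because it lacks stuck primary probes, which could falsely reassure us.

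So we expect RT-qPCR to show about the same EEF2 pre-mRNA level in the low, medium and high fractions, each near the unsorted average, in all three preparations. The tenfold variation is still there, but it is mixed within every fraction. We should reorder the probes with antisense arms, keep the present set as a negative control, and confirm RNase-sensitive nuclear transcription spots before sorting. We also need no-RT controls, because intronic primers amplify genomic DNA.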